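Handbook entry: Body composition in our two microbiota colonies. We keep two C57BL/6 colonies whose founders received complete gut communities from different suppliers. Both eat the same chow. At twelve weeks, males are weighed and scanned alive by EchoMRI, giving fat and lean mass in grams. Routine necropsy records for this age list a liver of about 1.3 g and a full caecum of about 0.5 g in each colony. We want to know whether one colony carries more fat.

EchoMRI readings come from the magnetic resonance signal of everything in the holder, including gut contents. This causes trouble when one group has a greatly enlarged caecum, as germ-free mice do. A variable share of its contents appears to register as fat, and blinded weighing of dissected depots is then needed. Both of our colonies have normal caeca of about 0.5 g, so the usual scan comparison is appropriate.

1. Run the routine calibration before each session, so that instrument drift is caught.
2. Scan at a consistent time of day and alternate between colonies, so that feeding and scan order affect both alike.
3. Use live fat mass in grams as the primary outcome. No caecal correction or confirmatory dissection is needed, because neither colony carries excess gut contents.
4. To allow for size, fit fat mass = intercept + colony effect + slope × lean mass, since larger mice tend to carry more fat.
5. Report the colony difference with its confidence interval, allowing for shared cages because cage mates tend to resemble one another.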